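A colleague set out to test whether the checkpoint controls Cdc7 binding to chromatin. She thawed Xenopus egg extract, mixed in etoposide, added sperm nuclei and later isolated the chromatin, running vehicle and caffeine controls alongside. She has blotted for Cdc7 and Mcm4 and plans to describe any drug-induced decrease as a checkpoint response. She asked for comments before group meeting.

The order of addition needs to change before she can draw that conclusion. Topoisomerase II loads quickly as sperm chromatin decondenses, and etoposide already in the extract traps it there. This yields undersized nuclei with reduced Cdc7 binding even when the checkpoint is blocked.

She should start with sperm alone at 23 °C, confirm under the microscope that nuclei have formed, and introduce etoposide at around 30 minutes. She also needs independent evidence that this later dose activates the checkpoint.

Her existing blots remain useful if she reads each protein separately. Cdc7 that stays low in caffeine indicates the side effect. Mcm4 hyperphosphorylation that recovers shows a requirement for the checkpoint, without showing sufficiency. Cdc7 usually has capacity to spare, so checkpoint-driven dephosphorylation probably becomes visible only because early treatment has reduced the kinase on chromatin.

Not every laboratory sees the same pattern. She should check it by dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine, and comparing nuclear size and both proteins at matched harvest times.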